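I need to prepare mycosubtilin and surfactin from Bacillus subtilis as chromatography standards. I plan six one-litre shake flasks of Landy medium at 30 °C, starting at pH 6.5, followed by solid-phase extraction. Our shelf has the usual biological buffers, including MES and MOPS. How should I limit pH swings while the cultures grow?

Whatever you add will vastly outnumber the molecules you want, and at such levels a supposed bystander can interfere. In mouthwash, the preservative benzoate weakens the less abundant antiseptic, probably by associating with it.

Your bystander is the buffer. Choosing by pKa alone would lead you to MES, and any inhibition would cost you material that you might think had been lost in extraction.

Which buffer does harm has to be learned by experiment. At 100 mM, MES can cost about five-sixths of the mycosubtilin obtainable with MOPS, and most of the surfactin, although the evidence comes from a single strain.

Use MOPS alone at 20.9 g/L free acid (100 mM), as the slight extra drift is worth accepting. Adjust the complete medium to pH 6.5 at 30 °C and filter-sterilize it. Assay every 12 hours for at least 72, and harvest for each product at its own maximum, because mycosubtilin can decline while surfactin may only climb after 48 hours.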